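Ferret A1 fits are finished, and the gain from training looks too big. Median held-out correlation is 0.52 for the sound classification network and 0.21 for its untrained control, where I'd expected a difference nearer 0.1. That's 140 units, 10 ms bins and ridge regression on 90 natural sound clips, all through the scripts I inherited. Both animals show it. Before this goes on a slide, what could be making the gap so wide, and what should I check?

My best bet is that the untrained control is being handicapped, by feature scaling or by how it was built. Activations in an untrained network can shrink or grow enormously with depth, and default batch normalization statistics won't correct this, so a ridge grid that suits the trained network can fail badly. Both animals would show it because they share the scripts.

Print each layer's activation standard deviation and the selected penalties. If penalties pile up at a grid edge, z-score the features using training data, drop constant ones, and refit both networks with nested cross-validation over roughly 1e-2 to 1e8.

If the scripts make the control by shuffling trained weights, rebuild it with default initialization and fresh normalization statistics, and compare. Shuffling can lose stimulus information and widen the gap, probably because the larger trained weights saturate units.

Next, look for unequal treatment. The control should get the same input normalization, lags, PCA and layer selection, and both networks should be in evaluation mode, since active dropout adds noise. Also confirm that whole clips are held out and layers are chosen without the test data. Neighboring 10 ms bins are correlated, and that leakage can favor one model.

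The most useful benchmark is a log-mel or cochleagram ridge model with about 200 ms of lags on the same folds. Given that input and those lags, early untrained layers usually land near it, so a score around 0.4 would point to the control. With waveforms or a poorer spectrogram they can legitimately fall short, so also regress on the network's own input. If the early layers roughly match that, the checks pass and five fresh seeds agree, I'd believe the gap and put both networks and the benchmark on the slide.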